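Can a freezer ruin what it is meant to save? Certain virophages, small viruses that depend on a giant virus of marine microbes, reportedly lose infectivity when frozen as free particles. Nobody knows why, so researchers freeze cells carrying them instead. Keeping biological material and keeping it working are separate achievements.

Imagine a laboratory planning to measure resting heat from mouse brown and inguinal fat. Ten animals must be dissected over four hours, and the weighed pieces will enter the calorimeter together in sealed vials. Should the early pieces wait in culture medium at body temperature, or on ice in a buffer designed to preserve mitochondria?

The ice option also trusts cold to protect a function that may not tolerate it. The fat corresponds to the virus stock, and its resting heat to infectivity. Both fats give less heat after chilling, again for unknown reasons. Brown fat can lose half despite the buffer and rewarming, yet still reach full output with a stimulating drug, so it seems unharmed.

Here no alternative cold storage is needed. The modest evidence available shows no detectable decline over six hours if the tissue is warm and fed. Put it immediately into high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin at 37 °C, and check its unstimulated heat per gram against pieces cut just before loading.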